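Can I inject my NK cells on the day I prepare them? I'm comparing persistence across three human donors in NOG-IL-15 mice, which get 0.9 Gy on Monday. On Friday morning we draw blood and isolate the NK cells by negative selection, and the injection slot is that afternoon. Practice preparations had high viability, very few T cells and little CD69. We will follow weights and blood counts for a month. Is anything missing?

Early weight loss after NK transfer is linked to how activated the cells are when they go in. It is a concern when they have spent a couple of weeks on feeders with IL-15 and IL-21. Those cells can release IFN-γ and sicken irradiated mice within two days, and limited evidence suggests that two to four days of cytokine-free culture beforehand can prevent it.

Your cells come from that morning's blood and have never been stimulated, which fits their low CD69. There is no culture-induced activation to wear off, and holding them without cytokines would only cost you viable cells. Go ahead on Friday.

1. Irradiate on Monday as planned. Your dose is a sensible start for this strain. Spread each donor's recipients across cages, and include irradiated mice that receive only vehicle.
2. After isolation, count the cells and check viability, CD56 purity and residual CD3-positive cells. Stray T cells still matter because they can cause graft-versus-host disease weeks later.
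3. Wash the cells, suspend them in sterile PBS and remove any clumps.
4. Weigh each mouse and inject promptly into the tail vein. Give the same number of live NK cells for every donor. Fresh yields are modest, so choose a dose that your poorest preparation can supply.
5. Continue weighing daily and follow your approved humane endpoints. The vehicle group shows how much change comes from irradiation and handling.
6. Take small weekly blood samples within your permitted volumes, and count human CD45⁺CD56⁺CD3⁻ cells using counting beads. Compare donors by cells per microliter over time, since percentages shift as mouse leukocytes recover.

The mice make the human IL-15 that these cells need, so no culture step is required.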